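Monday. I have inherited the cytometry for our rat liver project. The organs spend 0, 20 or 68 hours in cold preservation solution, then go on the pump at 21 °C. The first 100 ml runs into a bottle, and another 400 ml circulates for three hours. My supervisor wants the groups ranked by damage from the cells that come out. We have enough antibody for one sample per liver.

That first bottle tempts me, since it ought to hold whatever storage loosened. But severely injured livers give up intact hepatocytes later in perfusion. My 68-hour group could read several times lower than my 20-hour group, and I would call it healthier.

I'll spend the antibody on the mixed circulating perfusate at three hours, before adding any fresh fluid, and calculate hepatocytes as a percentage of whole nucleated cells. Support for this is thin, so I'll rank only groups and check that higher percentages accompany greater enzyme leakage and less bile.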